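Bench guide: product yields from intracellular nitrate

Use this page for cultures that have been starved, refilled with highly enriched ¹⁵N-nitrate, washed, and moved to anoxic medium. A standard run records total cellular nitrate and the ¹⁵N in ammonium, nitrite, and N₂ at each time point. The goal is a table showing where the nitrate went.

Most people first divide labeled product by nitrate lost and call the remainder an unknown sink. However, starved cells can retain enough old nitrate to dilute the tracer by about half, and its products go uncounted.

1. Harvest washed cells in triplicate at time zero for every batch, since starvation is unreliable.
2. Open them by freeze-thaw cycling and measure both ¹⁵N-nitrate and total nitrate, subtracting carryover from the medium. Their ratio, f, gives the store's actual labeling.
3. **Divide every product's excess ¹⁵N gain by f** to include its unlabeled counterpart. Count ³⁰N₂ twice and ²⁹N₂ once, reflecting their labeled atoms.
4. Divide by total stored nitrate lost to obtain yields. Propagate the error in f, because it affects them all.
5. Exclude uptake of outside nitrate or remeasure f later, because uptake can shift it.
6. Total the yields before proposing another sink. Recovery significantly above 100%, or products appearing without nitrate loss, signals a faulty measurement or assumption.

Without f or frozen starting cells, mark the yields as minimum values.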